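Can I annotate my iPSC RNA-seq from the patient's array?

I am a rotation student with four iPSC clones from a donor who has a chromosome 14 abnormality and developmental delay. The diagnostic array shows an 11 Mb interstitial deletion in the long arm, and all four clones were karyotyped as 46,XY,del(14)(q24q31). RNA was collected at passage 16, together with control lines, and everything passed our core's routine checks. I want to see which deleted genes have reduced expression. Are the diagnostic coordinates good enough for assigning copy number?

Yes, use the diagnostic coordinates.

The thing to look for before answering is an "r" in the karyotype, as in r(14). Ring chromosomes can become interlocked or dicentric after sister chromatid exchange, so their content can change as iPSCs grow. Neither a donor array nor a ring in every spread establishes what such a culture contains, and you would need to array each clone from the harvest that supplied its RNA.

Your karyotype says "del", with two breakpoints inside one arm. That is an ordinary linear chromosome missing an internal piece. It has no circle to tangle at mitosis, and the clones should carry the same junction as the donor. Here is how I would proceed.

First, check which genome build the diagnostic lab used. Clinical reports often use an older one than RNA-seq pipelines do, so convert the coordinates if necessary.

Second, intersect the deletion with your gene annotation. Genes entirely within the minimum deleted interval get one copy. Chromosome 14 genes outside the maximum interval get two, unless the report lists another variant. Flag those at the uncertain edges and leave them out of the main comparison.

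Third, remove genes that are barely expressed in your control iPSCs, since you cannot measure a reduction in those.

Fourth, normalize using genes from across the genome and run your usual differential expression model. Include batch where relevant, and treat the four clones as repeated samples of one person.

Finally, plot log2 fold change against position and mark the deletion. Genes that track dosage should fall near −1, while buffered genes will lie closer to zero. Show confidence intervals, because differences between donors also move individual genes.

A deleted gene with nearly normal expression keeps its one-copy label. Your core's routine checks are appropriate for these lines, and this deletion gives you no reason to order extra arrays.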